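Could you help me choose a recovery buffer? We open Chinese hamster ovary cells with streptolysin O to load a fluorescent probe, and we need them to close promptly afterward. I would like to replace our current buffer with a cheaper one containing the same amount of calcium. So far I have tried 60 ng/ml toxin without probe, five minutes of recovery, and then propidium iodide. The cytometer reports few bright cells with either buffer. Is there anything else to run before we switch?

Yes, because counting bright cells mainly detects outright failure. Partly closed cells admit a little dye, which nudges the dim peak rightward or creates a shoulder that a valley gate accepts as sealed.

First, redraw the gate. For each buffer, take cells that received no toxin, exclude the dead ones, and mark the negative peak's 99th percentile. Keep that boundary for all doses.

Next, make the test harder, since gentle wounding and long recovery can disguise slow closure. Bind roughly 50–300 ng/ml toxin on ice for five minutes, warm to 37 °C for 90 seconds, chill, and only then stain for five minutes. Keep a five-minute recovery series to see whether any lag persists.

Calculate the percentage still leaking as 100 × (P − P₀)/(100 − P₀), with P and P₀ the percentages beyond the boundary with and without toxin. Compare buffers where your current one just begins to fail, and confirm equal wounding in calcium-free tubes.

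This approach rests on limited fibroblast work, and findings elsewhere differ, so verify it with histogram overlays and images of attached cells.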